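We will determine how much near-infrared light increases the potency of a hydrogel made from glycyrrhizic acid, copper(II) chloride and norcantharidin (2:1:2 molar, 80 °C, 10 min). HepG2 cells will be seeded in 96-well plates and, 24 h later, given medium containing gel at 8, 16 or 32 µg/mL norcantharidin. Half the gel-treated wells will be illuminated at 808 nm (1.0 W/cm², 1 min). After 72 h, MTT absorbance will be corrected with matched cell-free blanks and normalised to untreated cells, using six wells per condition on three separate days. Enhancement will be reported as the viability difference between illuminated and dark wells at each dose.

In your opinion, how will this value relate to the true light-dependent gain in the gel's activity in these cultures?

MTT reports the total reducing activity of the cells in a well. The illuminated-minus-dark difference therefore contains any gain in gel activity plus anything the light does by itself. Copper could alter formazan colour and the gel could scatter light, but both arms contain the same material, and matched blanks remove its background absorbance.

The main question is what would appear if the gel did not respond to light at all, since there are no illuminated, gel-free wells. The exposure delivers 60 J/cm². Water absorbs roughly 0.6% of this over a 3 mm depth, warming by about 0.3 °C, far too little to injure cells. Light at 808 nm can also stimulate mitochondrial metabolism, which could hide some killing. However, a single minute of exposure is unlikely to shift MTT by more than a few percentage points three days later. An unresponsive gel should therefore give a difference near zero.

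The true gain may itself be small. These doses correspond to about 24–95 µM copper, whose complexes absorb weakly at 808 nm. With a rough absorption coefficient of 50 M⁻¹ cm⁻¹, the highest dose adds only about 0.2 °C. Heating seen in concentrated gel would not carry over to these wells, although local effects in settled fragments remain possible. That limits the effect available to measure without biasing its measurement.

The reported value should thus approximate the true light-dependent gain in these cultures, probably to within a few percentage points, and both are likely to be small. A large difference would be hard to explain by the laser alone. A difference of only a few points would need illuminated, gel-free wells before being credited to the gel.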